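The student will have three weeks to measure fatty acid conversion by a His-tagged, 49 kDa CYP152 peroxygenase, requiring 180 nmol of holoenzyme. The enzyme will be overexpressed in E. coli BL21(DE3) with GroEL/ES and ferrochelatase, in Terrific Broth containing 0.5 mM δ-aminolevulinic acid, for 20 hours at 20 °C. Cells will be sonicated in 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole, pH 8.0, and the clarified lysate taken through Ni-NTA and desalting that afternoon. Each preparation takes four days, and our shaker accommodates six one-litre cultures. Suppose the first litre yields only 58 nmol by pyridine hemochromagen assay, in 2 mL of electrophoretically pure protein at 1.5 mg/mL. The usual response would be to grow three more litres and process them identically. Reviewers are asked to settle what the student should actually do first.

Three milligrams from a litre of Terrific Broth is modest, so I want to know whether repeating the preparation would just multiply a defect. Overexpressed P450s can outrun the heme supply, in which case better loading might help more than extra culture. But 3 mg of a 49 kDa protein is about 61 nmol, and 58 nmol of heme makes that roughly 95% occupancy. Even allowing for error in the protein assay, I see no sign of a useful pool of apoprotein.

Could the heme figure mislead me? The usual hemochromagen calibration is for heme b released into alkaline pyridine. CYP152 enzymes carry ordinary, noncovalently bound heme b, so it applies, and residual imidazole should not compete with that much pyridine. The assay does not establish activity, but nothing here suggests damage, and the enzyme is purified and desalted in one afternoon. Most P450 workflows also presume a reductase partner, whereas this enzyme uses peroxide directly, so there is no second protein to prepare.

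Some enzyme might be lost in the pellet or the column flowthrough. However, expression is already cool and assisted by chaperones, and 300 mM NaCl with 20 mM imidazole at pH 8.0 is reasonable for a soluble, His-tagged bacterial P450. No precipitation or poor binding is described. Optimisation would cost four days a round for an unknown gain, which is worthwhile only if simple repetition cannot meet the target.

It can. The student needs another 122 nmol, or about 41 nmol from each of three litres, which is 70% of the first yield. At the same yield, the total would be 232 nmol. Parallel one-litre cultures preserve the aeration of the original, fit in the shaker together, and should give only about 9 mg of enzyme for the resin to bind. Even counting the first preparation, just eight of the 21 days are spent, and the existing enzyme can be used to start the conversion assays meanwhile.

I am confident that the usual response is right. The student should grow three more litres now and process them identically.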